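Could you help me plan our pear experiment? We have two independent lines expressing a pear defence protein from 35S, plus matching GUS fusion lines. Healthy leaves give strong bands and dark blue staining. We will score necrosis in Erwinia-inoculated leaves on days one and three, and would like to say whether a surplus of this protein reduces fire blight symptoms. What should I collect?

Your priority is to measure the protein in the inoculated leaves you score, alongside inoculated wild type. Healthy leaves could exaggerate or underestimate the surplus. Output from 35S can decline in Erwinia-infected pear, although the evidence is limited. With Pseudomonas it may go down, up or nowhere, and the disagreement among labs is unexplained. Treat the behaviour of your own construct as something to establish.

1. **Match the harvests to the scoring.** On days one and three, score each leaf and then sample it for expression. Add a harvest at 14 to 20 hours, without presuming that earlier times are unaffected.
2. **Set up the controls.** Wild type and both lines each need an untreated starting sample, plus mock and inoculated leaves at every harvest. Test distant leaves separately if you intend to discuss them.
3. **Assay transcript and protein.** Infection could alter production or breakdown. Choose primers and an antibody that recognise both native and introduced forms. Use references you have shown to be steady in diseased leaves, since a second 35S reporter might shift too.
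4. **Work out two ratios per harvest.** Use retention = infected transgenic / mock transgenic, and overexpression = infected transgenic / infected wild type. Your claim rests on the second. Induction of the native gene can wipe out even a fivefold transcript lead while the transgene keeps working.
5. **Read the stains by tissue.** Give midvein, secondary veins and mesophyll their own scores from 0 to 4. Compare like with like, because cell density and vacuole size influence intensity. Your dark staining may be saturated, so back it up with fluorometry or an immunoblot.

Describe the lines as overexpressing only for verified tissues and times. If necrosis is unchanged and the surplus has gone, there may simply have been too little protein to have an effect.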